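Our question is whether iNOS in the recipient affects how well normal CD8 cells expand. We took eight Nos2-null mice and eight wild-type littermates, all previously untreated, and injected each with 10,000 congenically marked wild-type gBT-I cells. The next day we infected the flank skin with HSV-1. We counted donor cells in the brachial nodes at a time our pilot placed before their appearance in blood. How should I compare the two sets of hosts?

Compare the donor counts directly. Putting wild-type cells into knockout hosts resembles a marrow chimera experiment, in which irradiated iNOS-deficient recipients can lose the ability to trap lymphocytes in inflamed nodes and so give misleadingly low numbers. Your recipients received T cells without any conditioning, however, and nodes in intact knockouts are expected to swell normally. You need no additional groups on that account.

Identify live CD8 cells carrying the congenic marker and calculate their absolute number per draining node. Take logarithms, run Welch's t test between host genotypes, and back-transform the difference and its confidence interval into a fold change. If the infections were done on separate days, use a linear model with day as a blocking factor. Plot every mouse.

A larger donor population in the null hosts would indicate that recipient iNOS restrains the response. Word the conclusion at that level, because these animals lack the gene in their own myeloid cells as well as in stroma, and either could be responsible.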